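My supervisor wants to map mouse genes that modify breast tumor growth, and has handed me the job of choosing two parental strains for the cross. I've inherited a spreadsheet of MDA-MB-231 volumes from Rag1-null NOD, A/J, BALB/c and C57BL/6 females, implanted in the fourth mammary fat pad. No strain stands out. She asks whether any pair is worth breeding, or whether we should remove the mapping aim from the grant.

Every tumor in this spreadsheet grew in the fat pad, where this line can reach similar sizes in strains that differ clearly under the skin. Perhaps the pad supplies something restrictive hosts lack, though that idea is untested. These data therefore describe one site, dose and period, and can't tell me that there is nothing to map.

Screening only flanks would leave another gap, since a stromal gene such as integrin α11 can matter detectably in the pad alone. The evidence in each direction is slim and involves one cell line. Before choosing parents, I need to cross strain with site myself.

First I'll pilot both locations to learn the variance and timing, then size the groups. Within each strain, I'll allocate age-matched females at random to flank or fourth fat pad. A/J can go if money is tight. Every mouse gets the same preparation of 2.5 million cells in 100 µL of phosphate-buffered saline. Added matrix might obscure the variation I want, so I'll use Matrigel only if engraftment demands it.

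Next I'll follow volume, as length × width²/2, for four weeks. The site comparison belongs around day 21, because tumors beyond about 500 mm³ begin to ulcerate and become necrotic.

My model will explain log volume by strain, site, time and their interactions, treating mouse as a random effect. I'll test the strain-by-site term and estimate strain ratios with confidence intervals at each location. If we score collagen, images get nested within tumors. The flank contrast between NOD and C57BL/6 will show whether my assay can detect a host effect.

Those two are also my likeliest parents. I'll advise keeping the aim for now, choosing the pair with a clear difference, and measuring their offspring at the site where that difference appears.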